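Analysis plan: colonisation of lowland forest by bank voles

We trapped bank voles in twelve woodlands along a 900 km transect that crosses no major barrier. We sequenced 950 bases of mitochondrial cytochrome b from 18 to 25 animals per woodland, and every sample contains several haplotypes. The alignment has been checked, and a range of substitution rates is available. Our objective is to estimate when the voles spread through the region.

We will fit Arlequin's spatial expansion model, but passing its fit test will not suffice. With two nonzero mismatch peaks, the model can pass while its time parameter, τ, follows only the dominant one, giving woodlands with identical histories very different dates.

We will overlay observed and expected distributions for each woodland, then inspect the pooled distribution. One consistent, well-fitted nonzero peak will justify reporting τ with its bootstrap interval. If two recur within woodlands, we will simulate single and successive expansions, then date each supported peak provisionally, without averaging τ.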